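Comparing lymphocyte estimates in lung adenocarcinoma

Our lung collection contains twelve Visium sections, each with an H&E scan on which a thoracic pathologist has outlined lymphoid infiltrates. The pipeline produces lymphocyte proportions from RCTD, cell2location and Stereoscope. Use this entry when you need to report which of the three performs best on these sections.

1. Regard tissue outside the outlines as unverified, even on unmarked sections. Whole infiltrates can go unmarked, and calling them negative punishes the tool that detects them.
2. View expression estimates beside an image-only lymphocyte map, because agreement outside the outlines suggests an omission.
3. Collect unmarked spots above each section's upper quartile plus 1.5 interquartile ranges. Pool all three tools' selections for fairness.
4. Mix in as many random spots, plus outlined ones. These show how background and accepted infiltrates get graded.
5. Have another pathologist grade shuffled, spot-sized crops from 1 (low) to 3 (high). Hide groups and predictions so that expectations cannot steer the grades.
6. Compare candidates with random spots by a one-sided rank-sum test. Higher grades resembling outlined tissue indicate omissions, while background grades suggest tool errors.
7. Using a positive grade fixed beforehand, score with original labels, reviewed spots corrected, and disputed spots removed. Report a changing order as unresolved, since it depends on the labels.
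8. Confirm by marker staining where possible, because this review overlooks infiltrates that all three tools miss.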